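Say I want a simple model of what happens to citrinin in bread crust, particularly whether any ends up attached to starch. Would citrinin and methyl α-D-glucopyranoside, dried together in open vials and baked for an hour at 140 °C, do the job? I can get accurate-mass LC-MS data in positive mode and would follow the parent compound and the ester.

Bake it with soluble starch instead. With the glucoside, extra citrinin vanishes, but you will identify trace conjugates at most, so don't equate the loss with attachment.

After baking, release the conjugates with α-amylase. Treat separately baked starch the same way, adding an equal citrinin dose just before digesting, in case that step generates them. The intact ester is a weak target, so extract m/z 369.154 and 531.207, which correspond to citrinin plus one or two glucose units after water and CO₂ loss. If these arise mainly from baking the two together, adopt that model.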